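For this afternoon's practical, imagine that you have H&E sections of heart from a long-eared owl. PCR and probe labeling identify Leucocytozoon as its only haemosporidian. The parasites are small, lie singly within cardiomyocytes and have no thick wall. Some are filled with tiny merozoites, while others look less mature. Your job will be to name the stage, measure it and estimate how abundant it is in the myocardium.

Begin by asking what surrounds the parasite. That question matters most when you meet a large, thick-walled structure full of rounded bodies and cannot see a central body, by which I mean the enlarged host cell nucleus. You would be tempted to call it a megalomeront cut off center. Yet it can be a cluster of apparent meronts in a blood vessel, whose wall looks like a capsule. We know that pattern from only a handful of tawny owls, in brain and kidney with lineage lSTAL5, and we cannot yet say how much further it extends. Faced with such a structure, you would stain for smooth muscle actin, look for a lining, blood or branches, and search more levels.

Now think about this heart. The parasites are small, each sits by itself in a muscle cell, and there is no thick wall to explain. Nothing here could be a vessel posing as a capsule, so the ordinary method applies.

First, scan the section at low power to see how the parasites are distributed. Second, go to high power and record the host cell, noting the striated cytoplasm around each parasite. The genus is already established, so you need no further probes.

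Third, grade maturity. Growing meronts contain developing nuclei, while mature ones contain distinct merozoites. Fourth, measure length and width with a calibrated scale, keeping growing and mature forms separate. Note the orientation of the fibers, because an oblique cut changes the profile you measure.

Fifth, count parasites in fields chosen at regular intervals across the section, and divide by the area of myocardium examined. Choosing only the interesting fields would inflate your estimate.

You can do all of this on the slides you have. Report these parasites as meronts in cardiomyocytes, with their size range and their number per square millimeter.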